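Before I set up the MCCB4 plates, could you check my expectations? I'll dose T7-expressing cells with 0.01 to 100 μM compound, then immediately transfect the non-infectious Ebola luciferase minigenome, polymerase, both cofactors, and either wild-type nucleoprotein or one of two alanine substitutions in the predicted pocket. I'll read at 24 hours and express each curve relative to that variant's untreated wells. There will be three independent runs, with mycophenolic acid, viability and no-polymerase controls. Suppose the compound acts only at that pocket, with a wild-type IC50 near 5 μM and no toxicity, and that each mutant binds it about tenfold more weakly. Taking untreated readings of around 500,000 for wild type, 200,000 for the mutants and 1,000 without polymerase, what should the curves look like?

The first thing I'd check is whether the weaker mutant signal leaves enough room to see inhibition. Your no-polymerase background is 0.2% of untreated wild type and 0.5% of the untreated mutants. It would need to be tens of times higher to distort the midpoints appreciably, so you have plenty of range. Normalising each variant to its own untreated wells handles the difference in starting activity.

I'd also consider whether tenfold weaker binding translates into a tenfold higher cellular IC50. The mutants retain 40% activity, so the substitutions do affect function. If they also weaken binding of a natural partner that competes for the pocket, or leave less spare nucleoprotein capacity, the shift could be smaller. Erasing it would take a roughly tenfold compensating effect, however, and a 2.5-fold loss of output gives little reason to expect that. This makes the exact ratio approximate without threatening its direction. Because the compound is present before the proteins are made, there is also no pool of previously accumulated luciferase to mask inhibition.

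You should therefore see a descending wild-type sigmoid centred near 5 μM, with both mutant curves shifted right to roughly 50 μM. Assuming a Hill slope of one, wild type should retain about 83% at 1 μM, 33% at 10 μM and 5% at 100 μM, while the mutants retain about 98%, 83% and 33%. At the top dose, that is roughly 25,000 counts for wild type and 67,000 for the mutants, both well above background. The mutant curves won't reach their lower plateau, so constrain the bottom using the no-polymerase control and include points around 25 and 50 μM. Viability should stay flat, and mycophenolic acid should inhibit all three variants similarly. Your plates can go ahead as planned.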